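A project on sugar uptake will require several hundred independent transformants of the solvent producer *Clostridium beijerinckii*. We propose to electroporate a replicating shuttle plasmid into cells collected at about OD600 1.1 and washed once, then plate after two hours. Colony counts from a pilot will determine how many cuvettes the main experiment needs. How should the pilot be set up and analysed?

Piloting only the planned preparation could miss a much better one. In *C. acetobutylicum* ATCC 824, harvest at OD600 0.2–0.25, two washes, 10% DMSO and at least four hours of recovery can together raise yield from methylated replicating plasmid thousands of times. That gain varies between labs and isn't established in *C. beijerinckii*.

The pilot will therefore compare the entire combination with our routine, using one plasmid stock. We will calculate colonies ÷ (µg of DNA × fraction plated). We will switch if the combination clearly wins in two batches, and otherwise size the experiment on our routine.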